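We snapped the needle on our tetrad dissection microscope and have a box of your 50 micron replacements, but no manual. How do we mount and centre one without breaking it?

The safest approach is to mount the needle with the holder off the microscope, then centre it at low power with no plate in place. Holders vary, so photograph yours first and keep the broken needle as a guide to length and angle.

1. Lower the manipulator fully, remove the plate and release the holder. Wear eye protection and put loose glass in a sharps bin.
2. Check whether your replacements are premounted or bare fibres. Lift one by its mount or lower shaft, never touching the flat working tip.
3. For a premounted needle, seat it like the old one and tighten only until it holds. For a bare fibre, scrape the old glue off the support rod and attach the fibre at a right angle with a tiny drop of superglue, flat tip upwards. Match the original height, allowing for the missing piece, and support it with modelling clay until set.
4. Set the manipulator's horizontal adjustments to mid-travel, with the joystick neutral. Refit the holder with the needle vertical, watching from the side that it clears the stage and condenser.
5. Slide or swivel the holder until the tip sits in the light beam. Using the lowest power objective, focus down until you see a small disc. Moving the joystick slightly helps you spot its shadow.
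6. Centre the disc, secure the holder, and refine at your dissecting magnification.
7. With the needle lowered, load an inverted spare plate and focus on some streaked cells. Raise the needle slowly until a dark meniscus ring appears. Set the coarse height so that contact comes near the end of the fine travel, then practise moving a few cells.

If the ring is lopsided or cells won't lift, check for a tilted needle or chipped tip. If the needle cannot reach the agar, raise the holder or try a thicker plate. Always lower it before changing plates, since catching it on the rim is an easy way to snap another.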